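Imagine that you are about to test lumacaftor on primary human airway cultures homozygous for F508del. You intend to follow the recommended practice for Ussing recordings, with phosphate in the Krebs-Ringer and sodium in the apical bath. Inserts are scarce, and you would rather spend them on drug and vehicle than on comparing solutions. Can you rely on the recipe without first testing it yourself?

For this experiment, you can. Corrected F508del-CFTR in human airway epithelium is one of the cases where the effect is known, along with FRT cells. Leave phosphate out and you should expect lumacaftor-rescued current to be about 2.5 to 4 times smaller. Wild-type current shows no detectable difference, so a healthy control should not be counted on to repair the result.

What you are relying on is a particular recipe, so follow it closely. First, and most important, put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in the recording solutions. Second, retain apical sodium and suppress the sodium channels with 10 μM apical amiloride. We think that sodium-coupled phosphate uptake probably contributes, though that is not established. Third, stimulate your drug, vehicle and wild-type inserts in the same way, and measure the current blocked by CFTRinh-172. Fourth, divide the mutant current by the wild-type current, multiply by one hundred, and name the buffer beside the answer. That number describes rescue in that solution, and you should not present it as maximal, physiological or predictive of a patient's response.

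When would you need a check of your own? You would need one on moving to another mutation, tissue, base buffer or phosphate concentration. In that case, mount corrected sister cultures next to each other, some with the phosphate salts and some without. Match potassium, chloride and pH, since simply dropping the salts changes more than phosphate. Stimulate both sets and compare their inhibitor-sensitive currents. If the phosphate set gives more, your readout depends on it, and earlier phosphate-free results need to be measured again rather than multiplied up.

None of those changes applies to the cultures we started with. Make up the recipe as given, and spend your inserts on drug and vehicle.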